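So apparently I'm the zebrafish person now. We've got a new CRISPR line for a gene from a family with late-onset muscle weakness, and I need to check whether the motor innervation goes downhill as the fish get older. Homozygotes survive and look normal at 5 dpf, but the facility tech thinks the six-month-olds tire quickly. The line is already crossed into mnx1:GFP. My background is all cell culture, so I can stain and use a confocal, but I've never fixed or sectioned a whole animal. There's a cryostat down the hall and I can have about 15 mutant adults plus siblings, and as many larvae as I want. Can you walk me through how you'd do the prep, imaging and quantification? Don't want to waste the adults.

I'd measure neuromuscular junction occupancy in trunk cryosections, practicing on spare wild types first. Swim-test everyone, then take five mutants at six months, five at twelve and five at eighteen, with siblings matched for sex and size. Whole-mount 5 dpf larvae provide a baseline.

Euthanize under your approved protocol, cut 5 mm trunk pieces behind the anus, and skin them. Fix in 4% PFA overnight at 4°C, trying two hours too during practice. Sink in 30% sucrose, freeze in OCT, and cut 30 µm longitudinal sections at -20°C onto charged slides. Dry for an hour so they stick. If bone tears sections, fillet the muscle off the spine.

Block in 5% goat serum with 0.5% Triton. Stain overnight at 4°C with anti-SV2 (about 1:100) and chicken anti-GFP (1:500), then add secondaries and fluorescent alpha-bungarotoxin (1 µg/ml) for two hours. Rely on SV2, because mnx1:GFP can fade in adults.

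Take 40x stacks at 0.5 µm steps, five fields per fish, keeping superficial slow and deep fast muscle separate. Working blind, measure the fraction of receptor area covered by SV2 and cluster density, treating each fish as one replicate. Coverage falling with age relative to siblings supports denervation.

Freeze a spare block from every fish for transverse sections, since the weakness could originate in muscle.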